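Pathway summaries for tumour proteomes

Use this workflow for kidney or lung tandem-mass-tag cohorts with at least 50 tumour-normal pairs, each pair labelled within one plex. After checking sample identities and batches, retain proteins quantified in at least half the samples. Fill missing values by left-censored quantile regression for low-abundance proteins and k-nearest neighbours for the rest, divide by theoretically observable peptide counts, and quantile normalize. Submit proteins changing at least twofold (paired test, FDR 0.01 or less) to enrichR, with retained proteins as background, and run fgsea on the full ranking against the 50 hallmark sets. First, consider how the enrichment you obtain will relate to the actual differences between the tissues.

The effect of imputation depends on where your gaps fall. With tandem mass tags, a protein is usually quantified across a whole plex or missed altogether. Because each pair shares a plex, tumour and normal will mostly be missing together, so the dangerous case of a measured value set against an invented low one should be uncommon.

For a rough worst case, take 50 pairs with 25 imputed. If each random draw has a standard deviation of one log2 unit, the noise added to the mean difference is about 0.14, against your threshold of 1. That will rarely create a hit. Dilution is more realistic: imputed pairs showing no average difference could halve that protein's effect, and 20% missingness could reduce 1.2 to about 0.96. You will lose some borderline, low-abundance proteins, but most retained proteins should be nearly complete, and hallmark scores draw on dozens of members.

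Co-isolation also compresses ratios. If roughly 70% of a log ratio survives, a measured twofold change needs a true change of about 2.7-fold. With a paired standard deviation near one, your standard error is about 0.14, so the fold threshold will be more restrictive than the FDR. The enrichR list will favour large effects, while fgsea can recover smaller coordinated shifts. Peptide-count division cancels within pairs, apart from minor interaction with quantile normalization.

Finally, tumours differ from normal tissue in cell composition. Losing proximal tubules or alveolar capillaries can drive strong enrichment, but that is a real tissue difference, and only misleads if attributed wholly to regulation within cancer cells.

You should expect the leading enrichments and their directions to reflect real differences in relative protein abundance between the tissues, with some weak or poorly covered pathways missed. Run the workflow as planned, ranking by the signed paired statistic and submitting increased and decreased proteins separately.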